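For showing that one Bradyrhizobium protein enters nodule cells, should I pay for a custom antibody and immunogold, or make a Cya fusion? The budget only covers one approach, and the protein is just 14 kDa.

I'd make the Cya fusion. Cya needs host calmodulin, so a rise in cAMP is good evidence of delivery, whereas a small, scarce protein may give too few gold particles to convince anyone, even with a good antibody. The roughly 45 kDa reporter will dwarf your protein, but small effectors often carry it well.

Assuming this is a type III substrate, I'd proceed as follows.

1. Fuse Cya (roughly the first 400 residues) to the C terminus of the full-length protein through a short flexible linker, leaving the N-terminal signal free. Keep the native promoter and tts box, and integrate the construct if possible, since plasmids can be lost in nodules.

2. Put the same fusion into a secretion mutant such as rhcN. Also include wild type without a fusion, Cya alone and, ideally, a known effector fusion such as NopP.

3. Before growing plants, induce cultures with about 1 to 2 µM genistein and blot pellets and concentrated supernatants with a commercial anti-Cya antibody. Check that lysates make cAMP when given ATP and calmodulin.

4. Harvest young nodules at about two and three weeks from at least five plants per strain, using a host that the secretion mutant still nodulates. Measure cAMP by ELISA and normalise to fresh weight or protein.

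Freeze the nodules immediately, grind them frozen and extract straight into 0.1 M HCl. Otherwise, Cya from broken bacteroids can meet plant calmodulin and make cAMP in the tube. A signal tenfold or more above the secretion mutant, with comparable expression, would be convincing.

If the fusion is made but not secreted, try just the first 50 or so residues on Cya, though that only shows the signal works. Immunogold is the better buy if you need to know where the native protein ends up, or already know that it cannot tolerate tags.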